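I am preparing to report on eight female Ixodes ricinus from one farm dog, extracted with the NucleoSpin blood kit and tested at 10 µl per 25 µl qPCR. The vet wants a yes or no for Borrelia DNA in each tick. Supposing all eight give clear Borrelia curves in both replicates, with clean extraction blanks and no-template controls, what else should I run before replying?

You need no further runs. Extracts of ticks from pets can block qPCR completely at this volume, although results differ between labs. That matters when a target comes up negative, and you would then spike your own negative extracts and retest at 2 µl if that cleared the failures. In your case, every tick would be positive for the only target requested. Inhibition can hide a signal but cannot produce one, and your blanks would be clean. Report Borrelia DNA as detected in all eight ticks.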